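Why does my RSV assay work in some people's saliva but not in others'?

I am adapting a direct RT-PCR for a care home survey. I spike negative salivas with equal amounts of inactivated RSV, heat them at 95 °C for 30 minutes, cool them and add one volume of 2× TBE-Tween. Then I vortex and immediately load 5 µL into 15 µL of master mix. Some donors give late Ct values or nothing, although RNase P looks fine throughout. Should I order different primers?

Look at the timing of your vortex first. Loading straight afterward carries suspended saliva solids into the well, where they probably inhibit the reaction. Mix in the buffer, then leave the tubes standing at room temperature for at least five minutes. Take your 5 µL from the top without touching the sediment, and do not remix between replicates.

This advice comes from SARS-CoV-2 work, and not every lab sees the same benefit, so test it for RSV. Spike a few dozen negative salivas before heating, at about a million genome copies per mL. Keep the donors separate, because pooling hides their differences. Run each in replicate, both mixed and settled. Compare detection rates and the delay, which is observed Ct minus the Ct expected from your standard curve. At full efficiency, apparent fold loss is 2 raised to that delay. This also shows whether your primers work in saliva.

Expect some failures even after settling, with RNase P still looking normal. Extra dilution or heating is not a dependable rescue, so extract RNA from those samples or get a swab.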